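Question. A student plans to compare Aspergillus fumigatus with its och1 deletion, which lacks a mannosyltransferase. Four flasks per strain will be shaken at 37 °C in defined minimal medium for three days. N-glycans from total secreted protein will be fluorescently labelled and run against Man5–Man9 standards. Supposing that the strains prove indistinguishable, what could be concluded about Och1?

Model answer. The design judges a component by removing it under a single, pared-down condition. Anything needed only in particular circumstances will seem dispensable when those circumstances are left out. Steroid-treated zebrafish larvae, for example, can have normal-looking muscle until warming makes them swim, probably because resting fibres bear too little strain to tear.

Here the growth medium corresponds to rest. If the parent is not using Och1, deletion has no product to remove, and the student could wrongly declare the enzyme irrelevant. Matching profiles would show only that it makes no detectable contribution in these cultures.

In fact, wild-type A. fumigatus makes detectable Och1-dependent glycans in Sabouraud broth and not in minimal medium, probably because expression depends on the medium. The student should grow both strains in both media, together with a complemented strain expressing och1 from the constitutive gpdA promoter. Extra peaks from that strain in minimal medium would distinguish an unused pathway from an inactive enzyme. One batch of broth and an uninoculated blank will control for foreign glycans. The student should look well beyond Man9, assigning a peak to Och1 only if the parent has it, mutant and blank lack it, and complementation restores it.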